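Calcein staining is meant to measure how well cells pump out foreign molecules, with brighter cells taken to pump less. However, enzymes must first make the dye fluorescent. Gut organoids from microbially colonized animals can be brighter despite greater pump expression in the tissue, possibly because those enzymes are induced.

The β-galactosidase stain is meant to identify senescent cells. A day of the lysosome inhibitor bafilomycin can leave it almost blank a week later, although other signs of senescence persist. The staining enzyme has probably been disabled.

Each test seems to register a change in its own workings.

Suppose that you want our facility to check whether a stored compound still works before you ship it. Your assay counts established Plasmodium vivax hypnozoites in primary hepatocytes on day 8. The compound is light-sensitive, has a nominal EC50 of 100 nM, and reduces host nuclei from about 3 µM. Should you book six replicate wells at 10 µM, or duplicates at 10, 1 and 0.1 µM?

Your test has cellular workings too. Clearance of damaged parasites corresponds to those enzymes, and appears to depend on healthy hepatocytes. As with bafilomycin, the expected error is a missing response. At 10 µM, a sound stock could leave plenty of countable hypnozoites and be thrown away, while a partly degraded one might even look better. Replication would only repeat the bias.

We recommend the three doses. You needn't replace the assay, because counts that rebound with host toxicity can still fall at gentler concentrations. Count nuclei in every well, and run vehicle and 200 nM nigericin alongside. Treat wells with roughly 20% or greater nuclei loss as unresolved, however many parasites remain. Judge the stock at 1 and 0.1 µM, provided that nuclei are preserved, and request a full dilution series if you need its EC50.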